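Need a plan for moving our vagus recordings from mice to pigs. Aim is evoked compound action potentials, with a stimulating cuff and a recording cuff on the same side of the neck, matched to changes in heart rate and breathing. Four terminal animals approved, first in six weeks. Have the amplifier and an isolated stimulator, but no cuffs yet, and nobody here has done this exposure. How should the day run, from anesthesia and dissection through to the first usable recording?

Treat the first pig as a pilot, and order cuffs this week, since delivery is your main risk. Get bipolar stimulating and tripolar recording cuffs, with spares, spanning 2 to 3.5 mm inner diameter. Rehearse on a cadaver, ideally with a surgeon who knows the pig neck, and test the recording chain in saline.

For a 35 to 50 kg pig, a usual plan to agree with your vet is tiletamine-zolazepam at about 4 mg/kg with xylazine at 2 mg/kg intramuscularly, then intubation, isoflurane and fentanyl. Keep the animal warm, and record ECG, arterial pressure, airflow and end-tidal CO2. Avoid atropine and glycopyrrolate, which mask bradycardia. Ventilation hides breathing responses, so plan a spontaneously breathing block with less opioid.

With the pig supine, make a 12 to 15 cm incision beside the trachea and bluntly open the carotid sheath. The vagus lies between the carotid and internal jugular. Trace it toward the nodose ganglion to distinguish it from the adjacent sympathetic trunk. Free only the cuff sites, preserving the blood supply, and place the cuffs at least 8 cm apart if possible, with a ground between them. Measure that distance, and keep the nerve moist without pooled saline.

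Start with biphasic pulses of 200 µs per phase at 1 to 2 Hz, stepping from 0.05 to about 3 mA. Sample at 25 kHz or more, filter around 10 Hz to 10 kHz, and average 50 sweeps. At 8 cm, expect fast fibers at 1 to 3 ms and B fibers at roughly 5 to 25 ms. Then give 20 second trains at 20 to 30 Hz, allowing full recovery and stopping for marked bradycardia.

Laryngeal muscle activity readily mimics slower nerve peaks, so repeat under rocuronium, ventilated and with anesthetic depth assured, after the breathing block. If artifact hides the response, shorten the pulse, alternate polarity and move the ground. Finally, cut between the cuffs, which should abolish true conducted responses.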